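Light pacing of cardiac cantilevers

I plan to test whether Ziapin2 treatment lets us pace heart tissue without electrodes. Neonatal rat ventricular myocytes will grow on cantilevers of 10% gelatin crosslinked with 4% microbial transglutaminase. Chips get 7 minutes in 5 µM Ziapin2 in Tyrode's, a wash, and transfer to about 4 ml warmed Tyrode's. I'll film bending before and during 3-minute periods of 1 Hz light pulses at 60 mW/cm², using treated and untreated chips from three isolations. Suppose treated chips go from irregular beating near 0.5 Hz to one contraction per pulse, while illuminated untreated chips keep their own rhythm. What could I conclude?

Let's start with what the untreated chips tell us. They receive the same light and keep their own rhythm, so illumination alone isn't pacing the tissue. What they can't cover is Ziapin2 left in the gelatin, which might absorb light and heat the cells, or leak out after the wash.

We can put a rough ceiling on the heating. If a pulse lasts half a second, it delivers 30 mJ/cm². In that time, heat spreads through roughly half a millimetre of gel and water, so even complete absorption would give only about 0.1 to 0.2 °C per pulse. A thin gel loaded from a 5 µM solution should absorb a small fraction of the light, even if it concentrates the compound considerably. Thermal excitation generally needs rapid jumps of degrees. Slow warming of the bath might shift the spontaneous rate, but it wouldn't lock each beat to a flash, and the untreated chips would warm too.

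Now we can consider the reservoir. Some compound may well stay in the gelatin, but isomerization there has no obvious way to excite a cell. Any that leaches out and enters the membranes is simply further Ziapin2 loading. That could affect how long the treatment lasts, without changing whether it works.

So we can conclude that Ziapin2 treatment lets light pace these engineered neonatal rat tissues at 1 Hz, with one-to-one capture over three minutes and no electrodes. The change from irregular beating to one contraction per pulse is good evidence of true pacing. Photoswitching in the membrane is the likeliest mechanism, although the videos don't measure it directly, and longer pacing or other rates would need their own tests.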